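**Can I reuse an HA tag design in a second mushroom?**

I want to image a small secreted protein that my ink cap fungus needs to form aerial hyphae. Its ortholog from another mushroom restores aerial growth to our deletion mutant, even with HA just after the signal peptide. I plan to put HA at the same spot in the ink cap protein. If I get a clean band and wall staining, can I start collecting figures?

**Best answer:** First show that your fusion restores aerial growth. In small secreted fungal proteins, an identical tag at an identical site can spare one ortholog and inactivate another. The inactive fusion can still reach the native compartment, so neither your band nor your staining demonstrates function.

Score about three independent tagged lines beside the untagged complement, the empty-vector mutant and the wild type, matching signal peptide, regulatory sequences and host. If a well-secreted fusion fails, try another tag or position first. Collect your figures from lines that make aerial hyphae like the untagged complement.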